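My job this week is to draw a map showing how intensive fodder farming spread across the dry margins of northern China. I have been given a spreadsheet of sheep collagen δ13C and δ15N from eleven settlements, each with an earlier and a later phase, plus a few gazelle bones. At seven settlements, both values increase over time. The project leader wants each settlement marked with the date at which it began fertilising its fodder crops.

The usual approach would date adoption to the joint increase, but that could produce a map of changing wild pasture. Uncultivated C4 herbs in this region can sit above coexisting C3 herbs in δ15N, so sheep that eat more of them gain in both isotopes.

Before drawing anything, I will estimate each phase's C4 fraction from carbon, converting to nitrogen shares if the forages differ in protein. For each settlement I then need

remainder = observed δ15N rise − D × rise in C4 fraction.

Here D is the wild C4 excess. I will start at 2.3‰ and span 1–5‰ for different species mixes. A shift of 30 percentage points would thus bring about 0.7‰ unaided.

Only remainders clearly above zero, allowing for uncertainty in D, diets and means, get a date. Even those will be labelled as possible manuring, since drier or dung-enriched pasture could look similar. The others get a symbol meaning that wild forage is sufficient.

Reports disagree about how general the offset is, so I will check the gazelles' slope of δ15N against C4 fraction and redraw with D at and below zero.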